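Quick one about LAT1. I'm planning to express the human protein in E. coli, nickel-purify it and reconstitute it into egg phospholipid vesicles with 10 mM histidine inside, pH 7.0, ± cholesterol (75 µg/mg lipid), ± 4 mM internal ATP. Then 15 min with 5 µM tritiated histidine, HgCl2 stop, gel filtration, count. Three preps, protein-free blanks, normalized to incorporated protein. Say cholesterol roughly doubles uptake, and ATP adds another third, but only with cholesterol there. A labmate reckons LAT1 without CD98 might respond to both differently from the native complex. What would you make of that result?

The assay measures exchange of external labeled histidine for the unlabeled pool inside. LAT1 is the transporting subunit and can perform this exchange alone, while CD98 chiefly supports trafficking and stability. CD98 could alter the size of a lipid or nucleotide response, but it is absent from every condition, so its absence cannot create the differences between them. The labmate's point limits extrapolation to cells without undermining this comparison.

A closer concern is that cholesterol changes the vesicles as well as the transporter's surroundings. Normalization corrects for protein incorporation, and the blanks correct for passive uptake and binding, but neither corrects for trapped volume or histidine retention. These matter most if uptake is nearing its plateau at 15 minutes. However, the addition is only roughly 13 mol% cholesterol, and egg phospholipid vesicles already retain amino acids well. Doubling the trapped volume from a fixed amount of lipid would require roughly doubling vesicle diameter. A modest contribution is plausible, but an explanation of the whole effect is unlikely.

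ATP also brings counterions and, if not neutralized, acidity. At a matched pH of 7.0, it adds roughly 15–20 mOsm and some ionic strength. Those changes occur with and without cholesterol, so the lack of stimulation in cholesterol-free vesicles argues against a general salt or osmotic effect, although the two membranes need not respond identically.

The best reading is that cholesterol stimulates LAT1-mediated histidine exchange and that internal ATP gives a further, cholesterol-dependent increase, for about 2.7 times baseline overall. Neither effect requires CD98. Because LAT1 is an exchanger with no ATPase machinery, ATP is most likely acting as a modulator. An early time course would establish that the effects are on rate, and a nonhydrolyzable analog with a salt-matched control would sharpen the ATP interpretation. The heterodimer needs testing only to claim that the native complex responds in the same way.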